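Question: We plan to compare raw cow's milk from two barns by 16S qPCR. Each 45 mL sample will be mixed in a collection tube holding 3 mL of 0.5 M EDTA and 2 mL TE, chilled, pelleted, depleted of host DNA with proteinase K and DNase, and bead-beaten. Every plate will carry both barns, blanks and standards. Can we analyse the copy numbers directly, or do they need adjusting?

Best answer: Plate variation is the usual concern, but both barns and your standards appear on every plate.

I looked harder at the spin, because concentrating cells can also pack the surrounding material into a mass that later treatment struggles to undo. In milk, that requires casein to enter the centrifuge untreated. It then clots with the cells and probably hinders proteinase K. A brief EDTA treatment of that pellet still leaves three- to fourfold less signal than adding EDTA beforehand.

Your collection tubes, however, bring the milk to 30 mM EDTA before it is ever spun. That is the order that prevents the clot, and both barns get it. There is no late-treatment penalty to adjust for, so keep those tubes, read the samples against your blanks as usual, and compare log copy numbers directly.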